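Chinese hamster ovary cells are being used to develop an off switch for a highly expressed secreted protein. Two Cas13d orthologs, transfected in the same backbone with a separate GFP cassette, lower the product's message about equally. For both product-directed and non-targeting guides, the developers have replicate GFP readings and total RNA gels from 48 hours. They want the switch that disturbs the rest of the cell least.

Divide each ortholog's background-subtracted GFP with the product guide by its GFP with the non-targeting guide. Control wells give A, set by delivery and expression. Target recognition activates indiscriminate cleavage, leaving a fraction f of bystander output, so targeted wells give Af. The quotient isolates f. Choose the value nearest one.

Ribosomal fragments additionally depend on each ortholog's apparent substrate preference, which no such division cancels. A damaging enzyme can therefore have the prettier gel, so fragments must disqualify neither candidate. Check the ranking by RNA-seq, since it is unestablished in hamster cells.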